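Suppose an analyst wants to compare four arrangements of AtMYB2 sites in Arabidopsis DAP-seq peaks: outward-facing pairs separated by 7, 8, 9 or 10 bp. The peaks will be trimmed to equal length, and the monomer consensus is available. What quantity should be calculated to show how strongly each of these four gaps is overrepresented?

Begin with how a pair gets into a peak. It either helps the protein capture that fragment or lies there by chance. For gap g, write the observed count as R(g) = S(g) + B(g), where S is the excess due to binding and B is background. Assume that shuffling the peaks, while preserving length and composition, estimates B. Enrichment is then E(g) = R(g)/B(g) = 1 + S(g)/B(g).

This ratio reflects binding provided the search pattern describes the bound sites. Paired consensus strings fail that condition when AtMYB2 copies face outward only 0–1 bp apart, because one half then prefers different bases. Such sites require a matrix learned across the whole dimer.

Here, however, g runs only from 7 to 10. At those distances both halves are almost the same as the monomer, so the condition holds.

Join two consensus copies in outward orientation with g unspecified bases between them, count matches in real and shuffled peaks, and report E(g) with the underlying counts for each of the four gaps.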